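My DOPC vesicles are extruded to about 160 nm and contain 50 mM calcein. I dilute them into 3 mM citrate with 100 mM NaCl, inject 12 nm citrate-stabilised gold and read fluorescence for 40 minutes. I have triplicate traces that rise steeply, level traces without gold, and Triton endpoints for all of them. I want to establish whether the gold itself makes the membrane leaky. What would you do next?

Calcein release reflects the particle and the surrounding medium together. Citrate-stabilised gold can open phosphocholine vesicles in 100 mM NaCl, although in low salt it binds and curves them with hardly any dye loss. Your level traces show only that salt is insufficient by itself. The missing condition is gold without added salt.

Measure the osmolarity of your calcein solution and make two media to match it, one with NaCl and one with sucrose, both in 3 mM citrate at the same pH. Pass fresh vesicles through a size exclusion column in the sucrose medium. Record 40 minutes in each medium with and without gold, holding the gold-to-lipid ratio fixed, and finish with Triton.

Convert the readings to percentages with 100 × (F − Fblank)/(FTriton − Fblank), pairing each sample with its own medium's blank.

If gold releases dye in both, it does not need added salt. If only the saline sample leaks, repeat in citrate buffer alone, with a blank for osmotic leakage. No extra release there argues against protection by sucrose, and you should report salt-dependent leakage.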